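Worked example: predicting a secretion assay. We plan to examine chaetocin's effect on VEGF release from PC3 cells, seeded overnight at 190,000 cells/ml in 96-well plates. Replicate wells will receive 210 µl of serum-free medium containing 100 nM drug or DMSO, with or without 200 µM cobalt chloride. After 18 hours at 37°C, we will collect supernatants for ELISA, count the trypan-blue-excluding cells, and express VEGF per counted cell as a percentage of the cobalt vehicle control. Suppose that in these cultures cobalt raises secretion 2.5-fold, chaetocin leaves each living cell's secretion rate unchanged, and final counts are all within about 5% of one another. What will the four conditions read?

A PC3 cell attaches overnight and then has its medium replaced, which removes both serum and previously secreted VEGF. Serum withdrawal is shared by all four conditions and is generally tolerated for 18 hours. In cobalt wells, HIF accumulates over the first few hours and VEGF output rises. The stated 2.5-fold increase is taken to describe the whole collection period, including that lag.

A cell receiving chaetocin may also experience oxidative stress. If it died or stopped dividing, the well would accumulate less VEGF, which could resemble inhibition of hypoxic signalling. However, a convincing reduction of, say, 30% would require a comparable loss of secreting cells averaged over the incubation. Equally seeded wells end with viable counts within about 5%, and the result is divided by those counts. A damaged cell could still exclude trypan blue while secreting less, but the supposition of an unchanged rate per living cell rules that out here.

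At harvest, the supernatant holds 18 hours of output, whereas the count records only the cells present at the end. Late death, or loss during collection and detachment, could therefore inflate VEGF per cell. To matter, that would require substantially different growth or loss histories that happened to converge on the same final count, which is unlikely. Handling losses shared by all wells cancel in the percentage. HIF decay after the medium is removed is irrelevant, because the VEGF has already been collected.

Cobalt with DMSO will read 100% by definition, and cobalt with chaetocin about 100%. Without cobalt, DMSO and chaetocin will each read about 40%, since 100 divided by 2.5 is 40. Count differences should shift these by only a few percentage points, so the assay will correctly show cobalt induction and no effect of chaetocin.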